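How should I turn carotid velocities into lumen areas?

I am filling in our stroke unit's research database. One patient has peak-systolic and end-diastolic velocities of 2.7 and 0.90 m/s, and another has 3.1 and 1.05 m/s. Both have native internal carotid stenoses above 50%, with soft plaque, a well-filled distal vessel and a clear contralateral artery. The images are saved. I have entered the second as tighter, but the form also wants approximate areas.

Ranking on speed alone ignores lesion length, and that could reverse your entry. Once stenoses are about 7 mm long, longer ones generally produce higher velocities at equal area, whatever resistance arguments might lead you to expect.

Reopen the images and measure the full extent of each narrowing (L, in mm) in diastole, using whichever view makes it longest. Then work out the area in mm² as 0.31 × L/(peak-systolic − 2.02) and as 0.12 × L/(end-diastolic − 0.63). Measure again if the two are far apart.

Suppose your first lesion were 9 mm and your second 22 mm. The areas would be roughly 4 and 6 mm², making the slower one tighter.

Don't trust the calculation for lesions below 7 mm, velocities near or under the subtracted constants, or answers larger than the normal downstream lumen. Get someone to repeat the lengths, as duplex measurement hasn't been validated for this. Other labs report mixed results, so compare with your unit's intravascular ultrasound or densitometry. Label the entries as rough, and don't base treatment on them alone.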